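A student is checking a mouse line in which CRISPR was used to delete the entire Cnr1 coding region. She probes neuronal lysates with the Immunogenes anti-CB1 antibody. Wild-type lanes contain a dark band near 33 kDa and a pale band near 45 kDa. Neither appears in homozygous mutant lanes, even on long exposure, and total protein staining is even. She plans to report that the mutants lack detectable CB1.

**1. When can a straightforward reading of this antibody's signal mislead?**

It can mislead when expression is increased. Following CRISPR activation of Cnr1 in mouse neurons, the pale ~45 kDa band may become two to five times stronger while the dark ~33 kDa band hardly changes. Reading the dark band or adding the two then obscures real upregulation, despite knockout validation. Not all labs' results agree, so anyone activating the gene should check each band against its own control.

**2. Does that concern apply to her experiment?**

It does not, because she deleted the gene. She is asking whether the signal depends on Cnr1, which is exactly what a knockout tests. Both bands disappear, so either band or their sum gives the same answer.

**3. How should she proceed?**

She should report the loss as planned. Her figure should show both genotypes on one uncropped membrane, with the long exposure and the loading stain. She should label the wild-type bands by apparent mass and state that CB1 is undetectable in the mutants.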